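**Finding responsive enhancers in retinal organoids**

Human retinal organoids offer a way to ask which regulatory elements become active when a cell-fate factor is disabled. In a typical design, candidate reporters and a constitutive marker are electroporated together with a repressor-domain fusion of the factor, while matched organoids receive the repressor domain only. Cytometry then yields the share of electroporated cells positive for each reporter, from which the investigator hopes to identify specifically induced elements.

The customary analysis accepts every significant increase over the repressor-only group, and so confuses specific induction with a general rise. A fusion may elevate even irrelevant enhancers some two- to fourfold. The repressor-only group does not reproduce this effect, and a vector lacking an enhancer may remain negative throughout.

The remedy is a yardstick that is active enough to respond. Select at least one enhancer from an unrelated retinal cell type, provided that the factor specifically governs neither the element nor those cells. Test it in the same vector under both treatments, using about four biological replicates in each of two independent experiments.

Express each response as the ratio of mean positive percentages, fusion over control, and divide the candidate's ratio by the yardstick's. Specific induction requires a significant increase and a quotient convincingly above 1 in both experiments. A threefold rise is unpersuasive if the yardstick also triples.

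Because the quoted range has a narrow basis, measure it afresh in organoids. Weak true responses may be missed, and strong ones may still be indirect.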